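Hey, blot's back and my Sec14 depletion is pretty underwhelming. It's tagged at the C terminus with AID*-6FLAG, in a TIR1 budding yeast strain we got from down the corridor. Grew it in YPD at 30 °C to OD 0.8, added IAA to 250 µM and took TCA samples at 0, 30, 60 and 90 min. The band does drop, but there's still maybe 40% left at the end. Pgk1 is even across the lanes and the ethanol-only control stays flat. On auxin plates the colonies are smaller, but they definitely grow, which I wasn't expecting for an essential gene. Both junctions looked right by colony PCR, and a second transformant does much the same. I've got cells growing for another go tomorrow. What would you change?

My best bet is too little TIR1 activity, so ask your neighbours today exactly which construct it is. You want rice OsTIR1 under a strong promoter such as ADH1. A GAL promoter is repressed in YPD, an estradiol system needs preinduction, Arabidopsis TIR1 works poorly at 30 °C, and the F74G variant needs 5-Ph-IAA (1 to 5 µM). A Skp1-TIR1 fusion can be slow in budding yeast, so if that's what you have, add a three-hour sample and compare it with unfused OsTIR1. Borrow a degron strain that works with the same TIR1, too.

The next suspect is the auxin dose or stock. Tomorrow, start at OD 0.3 to 0.4 and compare 250 µM and 1 mM freshly dissolved IAA, with matched ethanol, sampling at 0, 30, 60 and 120 minutes. Run the borrowed strain alongside, and load a dilution series of time zero to quantify what remains.

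If fresh or extra IAA fixes it, carry on with that. If both strains respond poorly, check TIR1 by blot and move to a stronger construct. If only Sec14 lingers, its abundance or tag accessibility is probably limiting. I'd then try strongly expressed OsTIR1(F74G) with 5-Ph-IAA, followed by an N-terminal tag or a repressible promoter on SEC14.

The small colonies fit, since 40% of Sec14 could easily support growth. If the band eventually clears and cells still grow, PCR across the locus for an untagged copy, which junction PCRs would miss.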